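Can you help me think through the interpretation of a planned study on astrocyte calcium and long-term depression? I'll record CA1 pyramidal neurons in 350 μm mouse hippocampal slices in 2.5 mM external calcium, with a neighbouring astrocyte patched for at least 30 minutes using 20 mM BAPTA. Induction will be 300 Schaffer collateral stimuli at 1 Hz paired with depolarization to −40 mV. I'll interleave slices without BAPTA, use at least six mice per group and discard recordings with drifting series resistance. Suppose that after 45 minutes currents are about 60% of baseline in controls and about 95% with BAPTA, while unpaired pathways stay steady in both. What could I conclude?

Your controls depress by about 40% and the BAPTA slices by only about 5%. The steady unpaired pathways show that the depression is input specific and that neither rundown nor a drifting baseline explains the difference.

The question is whether so much BAPTA could block plasticity by some route other than buffering astrocyte calcium. To act on neuronal calcium channels or signalling, it would have to reach the neurons. BAPTA is charged and membrane impermeant, and it spreads through gap junctions into other astrocytes, which are not appreciably coupled to pyramidal cells. Any that escapes during patching meets continuously replenished 2.5 mM calcium and has half an hour to wash away. Disturbed potassium clearance is also a poor candidate. Stimulation at 1 Hz imposes a small potassium load, the Kir4.1 channels and sodium pumps that clear it do not need a calcium rise, and you set the postsynaptic voltage yourself during pairing. A disturbance large enough to abolish depression should also alter ordinary transmission, yet the unpaired responses hold steady.

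Provided the difference is consistent across mice, you could conclude that calcium signalling in the local astrocyte network is required for most or all of the long-term depression this pairing protocol induces at Schaffer collateral synapses onto CA1 neurons.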